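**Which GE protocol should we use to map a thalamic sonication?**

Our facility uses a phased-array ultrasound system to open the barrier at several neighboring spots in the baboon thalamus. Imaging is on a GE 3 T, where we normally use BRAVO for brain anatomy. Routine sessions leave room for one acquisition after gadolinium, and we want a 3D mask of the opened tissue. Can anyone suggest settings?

**Best answer**

Pick T1 CUBE. It is GE's T1-weighted 3D variable-flip-angle fast spin echo, equivalent to Siemens T1-SPACE, and the physics is the same. Blood dephases as it flows during the readout, so the remaining brightness is more likely to be gadolinium that has entered tissue.

BRAVO behaves much like MPRAGE and can bury patchy enhancement in gray-white contrast. Plain SPGR, the counterpart of FLASH, reduces that contrast but keeps vessels bright, which could pad your mask or falsely connect adjacent spots.

Run BRAVO before contrast as your registration reference. For CUBE, aim for TR near 700 ms, TE near 6.4 ms and 0.5 mm isotropic sampling, keeping the preset bandwidth and flip angles. Shorten the echo train if spots smear, or add averages if they are noisy. Dose at 0.1 mmol/kg on a fixed schedule and segment the enhancing tissue. Scroll through all three views, since nearby choroid plexus and slow veins can enhance.

Success has been uneven across sites, and these settings come from Siemens macaque imaging. Book a longer first session to check CUBE against SPGR.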